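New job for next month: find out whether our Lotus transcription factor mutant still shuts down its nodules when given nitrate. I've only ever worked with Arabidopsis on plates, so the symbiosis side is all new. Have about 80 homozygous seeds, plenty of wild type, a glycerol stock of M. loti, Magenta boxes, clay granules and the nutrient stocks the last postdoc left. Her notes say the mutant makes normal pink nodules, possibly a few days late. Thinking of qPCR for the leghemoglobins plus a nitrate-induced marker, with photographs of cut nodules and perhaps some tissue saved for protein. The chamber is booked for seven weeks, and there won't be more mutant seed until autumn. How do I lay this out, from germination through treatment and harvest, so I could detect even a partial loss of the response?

I'd nodulate both genotypes for four weeks, then compare 5 mM KNO3 with 5 mM KCl at two harvests. A saturating dose or a single late harvest could hide a partial defect.

Streak the M. loti now. Practice on wild type, then scarify 60 seeds per genotype with sandpaper, sterilize for ten minutes in 2% hypochlorite, rinse well, soak overnight and germinate on water agar. At one week, plant two per vented box in washed, autoclaved clay, and give each 1 mL of bacteria at OD600 0.02. Grow at 22°C with 16-hour days. Make fresh nitrogen-free B&D medium, since inherited stocks may contain nitrate. Skip the common 0.5 mM nitrate supplement, which allows nodulation but can already lower leghemoglobin transcripts in your controls, shrinking the response you measure.

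Aim for 24 randomized boxes per genotype, giving six per treatment and harvest. At the end of week five, check that both genotypes have pink nodules, then flush with treatment solution, renewing every two days.

Harvest after two and seven days, at the same hour. Pool mature nodules within each box, since young ones would confound the mutant's delay, and freeze immediately, splitting the powder for RNA and protein. Photograph a few cut nodules and score color blind.

Measure the leghemoglobins and nitrite reductase against ubiquitin and PP2A. Assay each leghemoglobin separately, since their sensitivities differ, using UTR primers to distinguish Lb1 from Lb2. Test the genotype by treatment interaction on delta Ct, with boxes as replicates. Partial loss appears as a smaller leghemoglobin drop relative to the mutant's own control.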